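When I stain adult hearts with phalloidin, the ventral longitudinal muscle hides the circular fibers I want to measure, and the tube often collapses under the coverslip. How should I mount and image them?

Mount the heart ventral side up under a bridged coverslip, and separate the two muscle layers optically with a confocal stack. The longitudinal layer is closely attached, so peeling it off usually tears the tube.

1. Dissect in artificial hemolymph, leaving the heart attached to the dorsal cuticle for support. Gently aspirate the surrounding fat.
2. Add 10 mM EGTA in the same saline until beating stops, so that all hearts are fixed relaxed. Fix in 4% formaldehyde for 20 minutes, keeping the preparation submerged.
3. Wash three times in PBS with 0.1% Triton, stain with fluorescent phalloidin at about 100 to 200 nM for an hour, and wash again.
4. Trim the curled cuticle edges so the heart can lie near the glass. Pass through 25% and 50% glycerol for ten minutes each, then use a nonhardening mountant, since setting media shrink and flatten the tube.
5. Fix two No. 1 coverslips to the slide as spacers, about 150 µm high, and bridge them with a No. 1.5. Add another spacer layer if the heart touches, then seal.
6. Image with a 40x or 63x immersion objective, a pinhole of 1 Airy unit and steps of 0.3 to 0.5 µm. Use the same segment in every fly, such as A2 or A3.
7. Project only the slices containing circular fibers, because a full projection brings the longitudinal layer back. The dorsal wall, across the lumen, is often cleanest, but use the same wall throughout.

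Check an orthogonal view before collecting a whole batch. An open lumen means the mount is working, while a slit suggests compression or osmotic shrinkage.

If tubes still collapse, pin the preparation in PBS and use a water-dipping objective, which is also better for diameters. If the layers still blur together, express a fluorescent actin or Z-disc marker with tinCΔ4-GAL4 to favor the cardiomyocytes, first checking that it leaves the myofibrils normal.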